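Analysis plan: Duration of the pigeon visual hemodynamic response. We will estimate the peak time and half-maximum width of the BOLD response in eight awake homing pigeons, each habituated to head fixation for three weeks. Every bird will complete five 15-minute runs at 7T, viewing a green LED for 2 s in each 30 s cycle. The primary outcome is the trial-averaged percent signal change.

These well-habituated birds will spend nearly the whole session in darkness, where dozing would probably flatten passive responses. Subject to ethical approval, water will therefore be withheld overnight, offered during every light (0.2 ml), and restored afterward. Rigid fixation makes drinking motion negligible, which realignment estimates will verify. To manage reward-related activity, we will record jaw movements and analyze only entopallial voxels, selected from run one and measured in the remainder. Estimates will represent light and water combined. Because support for this practice is observational, we will inspect drinking records wherever amplitudes decline.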